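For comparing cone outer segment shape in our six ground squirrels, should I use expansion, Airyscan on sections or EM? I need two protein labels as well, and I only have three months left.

I'd use Airyscan on sections. Its lateral resolution of roughly 140 nm is enough for cone outer segment length, width and taper, two protein labels are routine, and six animals fit comfortably into three months. Ground squirrel retina is also rich in cones, so you'll have plenty to measure.

Fix the eyecups identically in 4% paraformaldehyde for about an hour, leaving the pigment epithelium attached to protect the tips. Cryoprotect through to 30% sucrose and cut 15 to 20 µm sections along the photoreceptor axis, from the same retinal region in each animal. If neither protein outlines the outer segment, add cone opsin as a third channel. Take stacks with a 63x oil objective at about 0.15 µm steps, and measure 30 to 50 complete cones per animal, blinded, treating each animal as one replicate. Test the antibodies in the first two weeks, since they may not recognize the squirrel proteins.

Expansion is better if you need to place the proteins within the cilium, but it takes optimizing and can distort the shape you're comparing. EM is the choice for disc structure, though double immunolabeling would be a stretch in your time frame. If the tissue isn't fixed yet, put a small piece from each animal in 2.5% glutaraldehyde with 2% paraformaldehyde to keep that option open.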